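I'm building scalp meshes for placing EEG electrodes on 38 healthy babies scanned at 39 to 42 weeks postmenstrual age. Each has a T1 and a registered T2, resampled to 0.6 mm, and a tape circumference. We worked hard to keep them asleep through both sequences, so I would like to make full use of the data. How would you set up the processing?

Build the scalp from the T1 alone, however hard won the T2 was. Supplying it to Betsurf as a second input can roughly double your average error, and being at term does not protect these babies.

First set aside heads with clipped coverage, or outlines altered by swelling or movement. For each remaining T1, try every cutoff, multiplying the fraction of voxels below it by the fraction above it and by the squared difference between the two groups' mean intensities. Keep the highest-scoring cutoff, fill the head axially, coronally and sagittally, and take the outermost voxel layer.

Run T1-only Betsurf alongside. It should look similar on average, but can miss by around a centimetre locally, which matters under an electrode.

Scanners may differ, and this advice rests on little data. Outline about a dozen heads across your ages and get a second rater for two. Compute closest distances from manual to automatic surfaces and back. Compare means, 95th percentiles and maxima by baby and age, favouring smaller extremes when averages agree. T2 must earn its place in that test. Finish by checking that mesh circumferences track the tape without a consistent shift.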